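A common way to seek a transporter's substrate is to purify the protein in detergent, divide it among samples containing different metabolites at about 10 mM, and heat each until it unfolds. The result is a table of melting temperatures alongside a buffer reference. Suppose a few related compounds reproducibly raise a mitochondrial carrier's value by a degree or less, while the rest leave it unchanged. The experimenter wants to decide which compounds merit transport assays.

Begin with what is measured. For protein p and a compound at concentration c,

ΔTm(p, c) = Tm(p, c) − Tm(p, 0).

Anything that favors the folded protein can make this positive. As rough bookkeeping, write

ΔTm = S + N + error,

where S comes from specific recognition and N is stabilization unrelated to what the protein transports.

Calling every reproducible shift a hit assumes that N is zero. Yet for glycine and alanine on mitochondrial carriers, N can be roughly 0.5–1°C at only 10 mM, which may be half the size of a true substrate's shift.

Now ask what could separate S from N. Replication reduces error and leaves both terms intact. Raising the concentration can increase both. A similar compound may have a similar N. Inactive compounds reveal nothing about N for the active ones. However, switching to a related protein with an unrelated substrate should remove S while retaining a comparable N. The procedure follows from that.

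1. Calculate the screening shifts, estimating error from independent preparations.
2. Select several family members for which S should be zero, such as the phosphate, ADP/ATP and oxoglutarate carriers for amino acid hits.
3. Test each hit on them and on the target at 10 and 50 mM. Match buffer, detergent and lipid where possible to keep N comparable.
4. Compare baseline-subtracted shifts at each concentration. Favor compounds that move the target while the others stay within error, and follow up any that move it much further. Similar shifts throughout point to N.
5. Assay the survivors in liposomes, since S reflects binding alone. Seek genetic or metabolomic evidence if the protein cannot be reconstituted.

The mechanism behind N is unsettled, and its estimated size comes from few carriers, so measure it instead of assuming a threshold. Until then, small glycine or alanine shifts identify no substrate, and a screen yielding nothing else needs more compounds.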